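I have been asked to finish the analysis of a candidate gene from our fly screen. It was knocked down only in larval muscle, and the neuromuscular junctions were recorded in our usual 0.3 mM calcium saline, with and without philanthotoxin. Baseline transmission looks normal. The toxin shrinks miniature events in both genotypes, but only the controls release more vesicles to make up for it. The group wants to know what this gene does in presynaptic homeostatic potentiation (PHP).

Most people would first repeat the assay with a second RNAi line, then conclude that muscle needs the gene to induce PHP. That checks the knockdown's specificity, but leaves me at a fifth of the assumed physiological calcium. PHP can be induced normally and still show no expression there, even with a muscle-only manipulation and a normal baseline.

My priority is therefore to record at 1.5 mM calcium, with magnesium unchanged. I need four groups: knockdown and control, each with and without toxin. I will use two-electrode voltage clamp, because large potentials sum nonlinearly and could hide a deficit.

For each muscle, I will divide mean evoked amplitude by mean miniature amplitude to get quantal content, then compare treated with untreated within each genotype and concentration. If miniatures halve, full compensation doubles quantal content. I should also recheck untreated release, which may prove reduced in high calcium.

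If the two concentrations disagree, I will add 0.5, 0.7 and 1.0 mM. The transition can be abrupt, and I need its position in our saline.

Next I will incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Induction takes only seconds to minutes, so a delay could let it happen after the switch. Full compensation would argue that induction was intact. My cross-check will be a GluRIIA mutant background, where PHP is induced chronically in the living larva. Compensation only in high recording calcium would again implicate expression.

If PHP recovers and the switch agrees, I will write that the knockdown makes expression sensitive to calcium. If it fails everywhere while controls compensate, I will call the gene required across that range, with the stage unresolved. Evidence for recovery comes from one pathway, and other mutants never recover, so I cannot predict the answer. For now, I can claim only a failure at 0.3 mM.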